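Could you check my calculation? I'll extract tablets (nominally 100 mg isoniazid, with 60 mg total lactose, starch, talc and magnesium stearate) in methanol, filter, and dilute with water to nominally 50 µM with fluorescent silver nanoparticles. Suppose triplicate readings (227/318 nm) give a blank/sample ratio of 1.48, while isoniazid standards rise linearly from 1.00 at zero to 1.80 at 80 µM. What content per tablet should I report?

Your standards give a slope of 0.80/80, or 0.010 per µM, so a ratio of 1.48 corresponds to 48 µM, comfortably within the calibration.

The main question is whether excipients contribute to that signal. At nominally 50 µM, isoniazid is about 6.9 µg/mL, so all the excipients together could reach only about 4.1 µg/mL. Starch and talc are essentially insoluble in methanol and are filtered out, while lactose and magnesium stearate dissolve only sparingly. Even if all 60 mg were lactose and it all dissolved, you would have about 12 µM of a sugar that barely absorbs at either wavelength. To shift your result by 5%, it would need to quench about a fifth as effectively as isoniazid, which is unlikely.

Isoniazid itself absorbs at 227 nm, so some of the dimming may be an inner-filter effect. That acts equally in standards and samples, so the calibration already includes it.

Your result is therefore 48/50 × 100 mg, and you should report 96 mg of isoniazid per tablet, or 96% of the label claim.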